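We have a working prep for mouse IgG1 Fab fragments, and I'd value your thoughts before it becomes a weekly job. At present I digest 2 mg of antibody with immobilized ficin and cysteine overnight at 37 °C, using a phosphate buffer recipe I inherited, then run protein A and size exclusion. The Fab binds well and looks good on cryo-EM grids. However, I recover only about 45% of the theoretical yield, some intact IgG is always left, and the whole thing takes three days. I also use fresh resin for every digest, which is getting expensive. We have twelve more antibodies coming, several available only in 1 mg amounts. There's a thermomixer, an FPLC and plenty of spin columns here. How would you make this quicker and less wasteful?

I'd keep ficin and optimize the digest first, since leftover IgG is lost yield and mouse IgG1 usually needs only 3 to 5 hours.

Try 0.1 M citrate at pH 6.0 with 5 mM EDTA and 25 mM freshly dissolved cysteine. Check the pH afterwards, because cysteine hydrochloride is acidic. Low or oxidized cysteine slows digestion and favors F(ab')2. Using a plentiful antibody, compare this with your phosphate buffer at 100 µg each, sampling at 2, 4 and 6 hours and overnight. Quench gel samples with excess iodoacetamide before nonreducing SDS-PAGE, or the cysteine will produce misleading bands on heating.

For routine preps, I'd do the following:

- Spin-desalt 1 mg of antibody into 0.25 to 0.5 mL of digestion buffer and add it to equilibrated resin, initially at your current ratio.
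- Digest at 37 °C in the thermomixer, fast enough to keep the beads suspended.
- Spin out the digest, wash the resin two or three times with small volumes and pool, since plenty of Fab stays between the beads.
- Use a protein A spin column with high-salt binding buffer at pH 8.5 to 9, because mouse IgG1 binds poorly in PBS. Collect the washes with the flow-through.
- Concentrate once in a 10 kDa device and run a Superdex 75 or 200 Increase 10/300. Keep this for cryo-EM, but desalting is usually enough for initial binding screens.

That should take one long day or a day and a half. Run each fraction on a gel once to locate the losses, including the protein A eluate, since some Fabs bind it. For those, use ion exchange.

To cut costs, test half the resin in your pilot. Reuse it only for the same antibody, after checking activity, because carryover could contaminate another Fab. If cost still dominates, soluble ficin is much cheaper, though it needs titrating and quenching. Pilot each scarce antibody with 25 to 50 µg, as clones digest differently.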